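To learn how fast the liver breaks down a drug, pharmacologists incubate it with enzyme-rich membranes and watch it disappear. But a water-repelling drug can also disappear when the enzymes lack their essential cofactor. Sticking to surfaces may contribute, though why the loss varies between preparations is unexplained.

The general point is that a total can be measured perfectly and still exaggerate the process you care about. Now let's take that into a greenhouse.

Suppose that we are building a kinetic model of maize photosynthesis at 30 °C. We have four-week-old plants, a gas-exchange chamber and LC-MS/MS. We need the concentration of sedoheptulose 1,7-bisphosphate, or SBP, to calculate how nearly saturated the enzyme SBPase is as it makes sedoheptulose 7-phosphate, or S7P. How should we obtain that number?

You could simply calibrate the peak. But the model wants one component, and the extract offers a sum, which anything outside the pathway will enlarge. Total SBP is our vanished drug, and cycling SBP is the portion really metabolised. The resemblance is only in the arithmetic, and it takes knowledge of maize to go further: most of its apparent SBP remains unlabelled in ¹³CO₂. That probably reflects a separate pool or an indistinguishable compound. Enter the total, and your enzyme will look too close to saturation.

The pharmacologist can leave out a cofactor. We have no equivalent blank, and standards won't help, so we must measure the share that labels. Supply humidified air with ambient-level ¹³CO₂ at growth light and temperature. Freeze-clamp without shading from ten seconds to sixty minutes, and include unlabelled controls. Correct for natural abundance and confirm that S7P labels well. Then give the model, as an estimate, total SBP multiplied by the fraction carrying any label at the plateau.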